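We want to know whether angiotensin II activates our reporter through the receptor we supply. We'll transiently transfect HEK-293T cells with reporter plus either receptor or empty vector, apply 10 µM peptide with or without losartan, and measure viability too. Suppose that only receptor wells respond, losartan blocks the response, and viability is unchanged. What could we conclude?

A reviewer would suspect that losartan merely kills the cells, but unchanged viability answers that. The transient format might also raise eyebrows, since it can shift this sensor's curve over a hundredfold towards higher concentrations, probably through cell-to-cell differences in copy number. That may well happen in your wells. To cause a mistake, though, it needs a claim about sensitivity, and yours concerns which receptor carries a response at a very high dose. A displaced EC50 cannot explain a signal that requires the receptor and disappears with its antagonist.

You could conclude that the induction is mediated by your receptor. Transient transfection suits this specificity check, so go ahead with it.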